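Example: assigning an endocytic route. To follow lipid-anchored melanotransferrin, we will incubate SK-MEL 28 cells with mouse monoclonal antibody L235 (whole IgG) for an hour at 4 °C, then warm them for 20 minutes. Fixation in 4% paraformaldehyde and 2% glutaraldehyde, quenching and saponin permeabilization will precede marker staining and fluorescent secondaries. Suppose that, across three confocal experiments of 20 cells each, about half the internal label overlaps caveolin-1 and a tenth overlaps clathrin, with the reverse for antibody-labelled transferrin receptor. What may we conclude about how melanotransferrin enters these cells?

The first thing to weigh is whether the label could redirect the protein, since clustering lipid-anchored proteins can move them into caveolae. Fc regions do not ordinarily link IgG molecules to each other, though, and these melanoma cells are unlikely to carry enough Fc receptor to bridge an abundant antigen. A monoclonal against one epitope on a monomeric protein can join two molecules through its Fab arms, but cannot build a lattice. Extensive patching generally needs a secondary antibody or aggregated primary. Your secondary arrives after fixation, and 2% glutaraldehyde immobilises lipid-anchored proteins that formaldehyde alone can leave mobile. An effect of pairing remains possible, but is unlikely to explain a fivefold preference.

Timing deserves a thought too. Clathrin vesicles form in roughly a minute and uncoat within seconds, so by 20 minutes cargo could have passed through them and moved on. Low clathrin overlap alone would therefore be weak evidence. However, transferrin receptor, handled identically, still shows about half overlap with clathrin and only a tenth with caveolin-1, so your assay distinguishes the two itineraries at this time.

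Finally, caveolae are roughly 60 to 80 nm across, against a confocal resolution of about 250 nm, so some overlap will be accidental. The reversed pattern for transferrin receptor argues strongly against crowding or residual glutaraldehyde fluorescence supplying half the signal.

You can reasonably conclude that antibody-labelled melanotransferrin is internalised preferentially through a caveolin-1-associated pathway, distinct from the clathrin route of transferrin receptor, with caveolar uptake the likeliest reading. The overlaps describe where the label is at 20 minutes, so they are not the fractions entering by each route. To go further and say that entry requires caveolae, you would need to show that uptake falls when caveolin-1 is depleted.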